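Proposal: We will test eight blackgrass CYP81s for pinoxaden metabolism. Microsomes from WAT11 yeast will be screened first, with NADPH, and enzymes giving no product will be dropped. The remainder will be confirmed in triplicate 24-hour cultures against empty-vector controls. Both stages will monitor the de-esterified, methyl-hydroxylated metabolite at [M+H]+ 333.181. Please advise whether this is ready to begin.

Review: The design asks each candidate to pass two different assays, both judged by a product that can itself be consumed. Serial filters accumulate each other's false negatives. Long incubations add more, because an intermediate has time to disappear through a step that cannot be reversed.

Your microsomal filter may remove enzymes that metabolize pinoxaden in live cells. The survivors may then fail confirmation, because the monitored alcohol can proceed through the aldehyde to the carboxylic acid. The responsible catalyst is unestablished, but yeast reductases do not reliably prevent it. You could finish with no hits from a set of active enzymes.

I ask for two changes. Make the acid, 347.160, the principal target in the cultures, since it is the product to expect from CYP81s at 24 hours. Keep 333.181 and add the aldehyde, 331.165, recording all three in both assays. Look for small peaks in the medium, above empty-vector levels, and verify the acid by fragmentation.

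Also put all eight enzymes through both formats, since either can miss activity. Accept a verified product in either one, and drop a candidate only when both are negative.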